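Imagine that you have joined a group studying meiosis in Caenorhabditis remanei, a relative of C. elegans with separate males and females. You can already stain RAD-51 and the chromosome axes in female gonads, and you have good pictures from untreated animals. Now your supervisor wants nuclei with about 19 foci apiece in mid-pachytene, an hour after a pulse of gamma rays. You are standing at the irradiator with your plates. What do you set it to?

You may remember a figure of 2 to 2.3 breaks per nucleus per Gy and answer 9 Gy. But that figure is inferred from crossover markers and mammalian cells, and even in C. elegans it predicts three times too many induced foci. Wild-type mid-pachytene nuclei there gain only about 0.7 per Gy at one hour. Think of a dozen foci at 10 Gy and 25 at 30. Perhaps fewer breaks form, or perhaps some are mended quickly or without RAD-51. We don't know, so when you count foci, call them foci.

Begin, then, with what can be seen. Take your target, subtract five for background, and divide by 0.7. Nineteen foci gives you 20 Gy. Hold that answer loosely. The line is meant for about 10 to 30 Gy, it comes from one laboratory, and other labs get mixed results. You have also changed species, so you must check it yourself.

Next, bracket generously with 0, 10, 20, 30 and 45 Gy. Irradiate young adults, which in C. elegans means 22 to 24 hours after L4, and fix an hour afterward. You want at least six gonads at every dose, spread over two biological replicates.

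Score the stage you actually care about, because premeiotic and late pachytene nuclei can pull your average down. Leave out the blazing apoptotic nuclei. Count through deconvolved stacks with 0.2 micrometer steps, and when spots run together, divide the track's length by the average width of one spot. Then interpolate from your own curve and try that dose on an independent batch.

Finally, if placement matters, trace each axis and cut it into thirds. In C. elegans, the outer two normally hold about 80% of foci, where chance would give 67%. That preference persists through 30 Gy and essentially vanishes at 60. So favor 30 or less, and let your untreated females show you what is normal for them.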